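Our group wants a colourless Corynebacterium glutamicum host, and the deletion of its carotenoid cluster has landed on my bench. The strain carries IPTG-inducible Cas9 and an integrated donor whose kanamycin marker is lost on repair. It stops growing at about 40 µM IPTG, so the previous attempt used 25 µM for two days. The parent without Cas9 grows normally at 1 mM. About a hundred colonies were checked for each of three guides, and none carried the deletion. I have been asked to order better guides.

New guides may be premature, because all three were tested at a dose chosen from a growth curve. That curve tells me how much Cas9 the cells can bear continuously. For editing, they only have to survive a brief exposure and then recover on a plate, and they may survive several times the arresting dose for one generation. At 25 µM, a weaker guide may simply have had too little Cas9.

The blank screens do not say much either. Zero among n colonies bounds the frequency below about 3/n, so I only know that each guide is under roughly 3% at that dose.

I will retest the existing strains with a short, strong pulse.

1. I will centre the test on 200 µM, five times the arresting level and well below what the parent tolerates. I will also run 100 and 400 µM, an uninduced culture and the old treatment.
2. I will grow the starting cultures with selection and no IPTG.
3. I will wash the cells and induce them in fresh medium for one normal doubling time. Kanamycin stays out, since it would kill the cells I want.
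4. I will plate dilutions without IPTG or kanamycin, allow time for late colonies, and count survivors against the uninduced culture.
5. I will patch with and without kanamycin, then confirm sensitive colonies by PCR from outside the homology arms and by sequencing. A 95% chance of finding a deletion of frequency p takes about 3/p colonies, so I need 300 to catch 1%.
6. I will keep the dose with the best confirmed frequency that still leaves enough colonies.

The evidence for pulsing is thin, and neither the dose nor the duration is a proven optimum, so my controls have to decide. It should not help if the promoter is already saturated or repair is limiting. If the guides still give nothing, I will check the donor and then order replacements.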